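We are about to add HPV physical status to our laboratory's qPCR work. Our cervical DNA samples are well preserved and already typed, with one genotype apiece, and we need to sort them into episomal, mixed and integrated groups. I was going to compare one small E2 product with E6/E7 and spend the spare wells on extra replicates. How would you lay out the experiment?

Spend those wells on coverage. Replicates cannot reveal a break lying outside your amplicon.

1. Divide E1–L1, including both late genes, into five genotype-specific targets of 1–2 kb with almost no gaps.
2. Amplify each separately beside an E6/E7 reference of similar size, lengthening extension and verifying every standard curve.
3. Classify by the smallest target-to-reference ratio. Above 0.9 is presumed episomal, 0.1–0.9 is mixed and below 0.1 is integrated, provided intact controls stay above 0.9.

Expect to catch roughly nine integrations in ten instead of three in four, with false positives remaining rare.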